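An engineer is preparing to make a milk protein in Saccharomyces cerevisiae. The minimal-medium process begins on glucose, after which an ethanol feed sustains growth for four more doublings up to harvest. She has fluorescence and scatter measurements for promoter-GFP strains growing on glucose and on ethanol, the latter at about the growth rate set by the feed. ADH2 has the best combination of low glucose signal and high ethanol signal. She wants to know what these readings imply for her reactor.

Let P be reporter per unit biomass, q its synthesis rate per unit biomass, and μ the specific growth rate. For a stable protein, dP/dt = q − μP, so sustained growth brings P towards q / μ. A reading therefore transfers between cultures when their synthesis and growth rates are alike.

That condition fails in an unfed minimal glucose batch. Cells left to consume their own ethanol can express ADH2 more than an order of magnitude below ethanol-grown cells, perhaps because they have little capacity to make protein. Such batches call for their own time courses, beginning with HXT7 for one day or SSA1 for two.

Here, the feed supports four doublings on ethanol at the rate already measured. Fifteen-sixteenths of the final biomass forms under those conditions, so the harvest consists essentially of ethanol-grown cells. The usual selection applies, and its steps follow from what contributes to the signal.

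1. Gene dosage and transcript stability affect q, so confirm that the reporters have the same locus and terminator. A TEF1 strain provides a benchmark.

2. Acidification and storage can alter fluorescence, so use buffered cultures and readings of 5,000 to 10,000 freshly sampled cells.

3. Cell size and complexity affect brightness, so scale mean fluorescence by mean forward and side scatter, giving N = FL / sqrt(FSC × SSC).

4. Cells also fluoresce without GFP, so obtain Nref from a parallel reporter-free strain and calculate 100 × (N / Nref − 1).

5. The glucose value estimates early leakage, and the ethanol value estimates production strength. Choosing a low first value and a high second one selects ADH2.

6. The milk protein has its own folding and degradation rates, so place its gene behind ADH2 and the next best promoter, and compare growth and titre in a fed run.

She should proceed with ADH2 as her first choice.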